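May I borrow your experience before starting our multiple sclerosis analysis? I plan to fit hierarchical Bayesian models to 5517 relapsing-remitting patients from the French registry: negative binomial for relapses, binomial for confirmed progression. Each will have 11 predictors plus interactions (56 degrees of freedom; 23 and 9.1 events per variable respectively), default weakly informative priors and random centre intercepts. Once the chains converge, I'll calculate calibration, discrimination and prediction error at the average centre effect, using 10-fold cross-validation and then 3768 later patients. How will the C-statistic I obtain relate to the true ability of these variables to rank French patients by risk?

My first question is whether the C-statistic could reflect the priors more than the patients. The figures imply about 1,290 relapse events and 510 progression events. With that much information, weakly informative priors will mainly steady sparse interactions. The C-statistic depends only on ordering, so shrinkage would have to reshuffle many patients to matter, and I would expect reasonable alternative priors to move it by roughly 0.01 or less.

Next I consider the centre intercepts. Predicting at the average centre discards differences between centres, which can affect local calibration. But it also prevents the model from earning credit for knowing where someone was treated, which is appropriate when the question concerns these patient variables.

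Overfitting is more plausible, particularly for progression at 9.1 events per variable. However, provided each patient stays within one fold and the model is refitted each time, noisy coefficients lower the held-out score rather than flatter it. Training on 90% of the data adds only slight pessimism. As a rough estimate, the score might sit 0.01 to 0.03 below what perfectly known coefficients would achieve, with the smaller gap for relapses.

I therefore expect the cross-validated C-statistic to be a fair, slightly conservative estimate of how well these variables, as modelled, rank French registry patients, with sampling uncertainty of roughly 0.02 either way and somewhat more for progression than relapses. The 3768 later patients will show how well that ranking carries forward in time. If discrimination is modest, I would attribute it to limited information in the predictors, rather than to the priors or centre effects.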